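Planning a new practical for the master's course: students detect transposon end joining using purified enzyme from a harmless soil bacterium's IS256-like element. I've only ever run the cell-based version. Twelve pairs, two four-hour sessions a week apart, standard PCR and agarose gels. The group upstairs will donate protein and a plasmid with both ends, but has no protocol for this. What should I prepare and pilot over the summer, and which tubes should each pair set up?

Pilot junction PCR with outward-facing primers first, cutting the plasmid once in the backbone before adding transposase. Supercoiled donor can make an active IS256-family enzyme look dead. Yours may differ, so run uncut plasmid alongside.

1. Try 20 µl containing 200 ng plasmid, 0.1 to 1 µM protein, 25 mM HEPES pH 7.5, 100 mM NaCl, 1 mM DTT and 5 mM Mg or Mn. Compare two hours with overnight at 30 °C.
2. Heat-inactivate, dilute tenfold, amplify and sequence the band.
3. Test frozen aliquots, and bank successful reactions as backups.

Each pair sets up complete, no-enzyme and EDTA-without-metal reactions with the better donor form, plus a complete reaction with the other, in session one. Freeze these afterwards. In session two, they amplify these alongside water and a dilute junction control, then run gels. Prepare enough for fifteen pairs, including precut donor, keeping junction DNA away from setup areas.

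If joining stays weak, have students compare their samples with DNA from your cell-based assay.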